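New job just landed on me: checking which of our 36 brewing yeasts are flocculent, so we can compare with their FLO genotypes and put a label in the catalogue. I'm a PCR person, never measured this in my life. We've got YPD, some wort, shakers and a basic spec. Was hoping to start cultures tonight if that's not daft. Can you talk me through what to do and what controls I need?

Tonight is fine. I'd use a Helm-type settling test, which compares how much yeast stays suspended with and without calcium. Start each strain in 5 ml YPD at 25°C, shaking. Tomorrow, inoculate 10 ml of sterile wort to about OD600 0.1 and shake at 20 to 25°C for three days. Use one wort batch throughout. Many brewing strains only flocculate once the sugar has gone, so give slow growers longer.

Include a known strong flocculator and a known powdery strain in every run, chosen from brewery or supplier records rather than genotype. Each strain also gets its own calcium-free control. Aim for three independent cultures, and practise on the controls first.

Wash the cells twice in 50 mM EDTA, pH 8, to disperse the flocs, then twice in water. Split equally into two tubes and pellet. Resuspend each in 5 ml of 50 mM sodium acetate, pH 4.5, at about OD600 2, one with 5 mM calcium chloride and the other with 5 mM EDTA. Vortex, invert gently ten times, and stand for exactly six minutes. Take 200 µl from just below the surface into 800 µl of 50 mM EDTA, mix, and read OD600. Keep the sampling depth constant and stagger the tubes so that the timing matches.

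Percent flocculation is 100 × (1 − calcium tube OD / EDTA tube OD). Reasonable working labels are low below 20%, high above 70% and moderate between, but check those against your controls and record the number and conditions in the catalogue too. If clumps survive EDTA, check under the microscope for chains of unseparated cells, which settle without true flocculation.

Retest surprising negatives after a week of static wort fermentation, which is closer to brewery conditions. Expect some genotype mismatches, since FLO repeat length and expression matter as well as presence. When harvesting, resuspend all the sediment first, or you'll leave the most flocculent cells behind.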